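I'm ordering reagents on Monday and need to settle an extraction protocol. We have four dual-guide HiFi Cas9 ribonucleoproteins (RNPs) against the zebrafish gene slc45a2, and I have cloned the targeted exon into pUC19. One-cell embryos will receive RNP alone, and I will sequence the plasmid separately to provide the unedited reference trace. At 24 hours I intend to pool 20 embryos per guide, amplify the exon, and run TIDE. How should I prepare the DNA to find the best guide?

The preparation needs special care when the target being scored is a plasmid injected into the embryos. There, bench experience shows that whole-embryo lysate reports too little editing, probably because unedited plasmid outside the nuclei is amplified too, and the remedy is to isolate nuclei through sucrose.

Your plasmid never enters an embryo. It only supplies a reference trace, so every target copy in your injected samples is chromosomal and there is no free plasmid in the cytoplasm, yolk or anywhere else to dilute the signal. Crude lysate is the right material.

Inject 1.5 fmol of each RNP, the usual dose for ranking on genomic targets, and raise the embryos for 24 hours at 28°C. Digest each pool whole in proteinase K lysis buffer at 55°C for 2–3 hours, then heat at 95°C for 10 minutes. Amplify about 600 bp around the cut site, Sanger sequence it, and run TIDE against your reference. Order ordinary lysis reagents on Monday, and choose the guide with the highest indel frequency.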